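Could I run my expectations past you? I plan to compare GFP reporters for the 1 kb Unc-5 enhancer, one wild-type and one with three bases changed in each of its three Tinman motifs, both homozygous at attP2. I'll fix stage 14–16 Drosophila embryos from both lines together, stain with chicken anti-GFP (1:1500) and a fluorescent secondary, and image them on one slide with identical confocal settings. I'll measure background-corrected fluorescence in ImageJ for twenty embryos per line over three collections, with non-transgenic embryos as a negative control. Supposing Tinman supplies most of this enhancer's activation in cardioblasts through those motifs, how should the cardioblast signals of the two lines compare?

Each reporter makes GFP according to how strongly its enhancer is activated, and the antibody signal roughly follows the GFP that has accumulated. With both constructs homozygous at attP2, copy number and chromosomal surroundings match. Shared fixation, staining and imaging then leave the enhancer sequence as the meaningful difference. Changing three bases in each motif's core should largely abolish Tinman binding.

The thing I would think about is GFP's stability, since protein seen at stages 14–16 partly reflects earlier transcription. Could that hide a difference? It could if you were removing Tinman late, but these sites are mutated from the outset, so the mutant line never builds up a Tinman-driven pool to carry forward.

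On your supposition, then, the mutant cardioblasts should be much dimmer than the wild-type ones, retaining well under half the background-corrected signal and possibly approaching the non-transgenic level. Some residual staining would be reasonable, because other cardiac factors may supply a little activation. I wouldn't predict an exact fold change, as that depends on how much they manage without Tinman. The contrast should be clearest in the Tinman-positive cardioblasts, four of the six in a typical abdominal hemisegment.

Set the exposure so that the wild type is unsaturated, compare matching stages and use one mean per embryo. Twenty embryos per line should comfortably resolve a drop that large, and I would expect to see it in all three collections.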